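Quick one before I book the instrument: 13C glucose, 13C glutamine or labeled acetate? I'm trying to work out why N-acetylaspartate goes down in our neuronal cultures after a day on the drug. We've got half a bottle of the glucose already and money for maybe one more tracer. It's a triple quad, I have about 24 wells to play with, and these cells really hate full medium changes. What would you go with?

Go with the glucose, assuming it's uniformly labeled. It labels both the acetyl and aspartate halves of NAA, so it can show which supply is affected. Save the money for glutamine if aspartate looks limiting. Acetate is mainly used by astrocytes.

1. Skip the medium change and spike in concentrated tracer to roughly 30 to 50% enrichment. In 25 mM glucose medium, use a half change with matched, labeled medium instead to limit osmotic stress, keeping the drug concentration constant. Measure the actual enrichment.
2. Use 20 wells for drug and vehicle at two labeling times, five wells each, and four as unlabeled controls. NAA turns over slowly, so label for the last 6 hours or the full 24 hours of treatment.
3. In negative mode, monitor 174 to 88 for unlabeled NAA, 176 to 88 for acetyl labeling and 176 to 89 and 90 for aspartate labeling, since the fragment loses one aspartate carbon. Add the heavier isotopologues through 180, plus aspartate, glutamate and citrate, and correct for natural abundance.

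Less newly labeled NAA with falling aspartate points to aspartate supply, while reduced acetyl and citrate labeling suggests pyruvate oxidation. Normal precursors with less new NAA implicate the synthetic enzyme NAT8L, and normal synthesis suggests release or breakdown.

Save the medium for NAA and LDH measurements too, because leaking or dying neurons could explain the whole drop. Released NAA will be dilute, so integrate even small peaks. A rise there without extra LDH suggests export.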